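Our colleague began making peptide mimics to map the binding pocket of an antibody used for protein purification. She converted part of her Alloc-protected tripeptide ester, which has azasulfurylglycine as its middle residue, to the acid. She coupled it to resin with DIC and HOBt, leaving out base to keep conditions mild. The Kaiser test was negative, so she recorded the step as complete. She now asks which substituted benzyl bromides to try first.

Choosing bromides is premature, because these beads may largely lack the residue she hopes to modify. She activated the acid with its sulfonyl-bound hydrazide nitrogen unsubstituted, which can transfer the N-terminal residue alone. Leaving out base is no safeguard, and either product gives a negative Kaiser test.

She should cleave a sample for LC-MS, since the extent is poorly known outside one peptide family. An Alloc-bearing product that is short by 94 Da plus the fragment's C-terminal residue indicates deletion. The filtrate may also contain sulfahydantoin, 18 Da below her acid.

If deletion dominates, she should restart and put Fmoc on that nitrogen. Her remaining ester needs Fmoc-OSu (1.2 equivalents) with sodium carbonate (1.4) in aqueous dioxane, for an hour at 0 °C followed by 18 hours at ambient temperature. After purification and ester cleavage (1:1 TFA/dichloromethane, 1.5 hours), she can couple for 18 hours in DMF using acid, DIC and HOBt at 1.25 equivalents apiece. Capping with acetic anhydride, followed by two half-hour treatments with 20% piperidine in DMF, readies the resin for her bromides.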